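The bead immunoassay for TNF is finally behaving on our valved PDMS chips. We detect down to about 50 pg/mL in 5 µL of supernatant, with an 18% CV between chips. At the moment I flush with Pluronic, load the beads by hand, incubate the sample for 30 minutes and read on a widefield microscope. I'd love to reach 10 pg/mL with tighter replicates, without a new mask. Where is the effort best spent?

I'd put the effort into delivering more TNF to fewer, consistently loaded beads. In a static incubation, they only sample a small fraction of your 5 µL.

1. Move the sample. Use the valves to pump it back and forth, or flow it through at about 0.08 µL/min for an hour. This is probably your largest gain.
2. Standardise loading. Resuspend a counted stock just before use and aim for a fixed number, perhaps 30 to 50 beads per chamber. Take the median intensity per bead.
3. Lower the background. Keep the Pluronic, add 1% BSA and 0.05% Tween 20 to the diluent, and script the washes. Titrate detection antibody over roughly 0.25 to 2 µg/mL.
4. Tighten the readout. Try streptavidin-PE if you aren't using it, focus in brightfield to avoid bleaching, and apply flat-field correction. Include a blank and calibrator on each chip.

Start by comparing static and moving samples at 0, 10 and 50 pg/mL in your culture medium on three chips, judging detection against the blank plus three standard deviations. If variation within chips is well below 18%, on-chip calibration should help most with the CV. If it is similar, concentrate on loading and washing.

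Should you still fall short, tyramide amplification can add sensitivity, though it needs tight timing to preserve precision.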